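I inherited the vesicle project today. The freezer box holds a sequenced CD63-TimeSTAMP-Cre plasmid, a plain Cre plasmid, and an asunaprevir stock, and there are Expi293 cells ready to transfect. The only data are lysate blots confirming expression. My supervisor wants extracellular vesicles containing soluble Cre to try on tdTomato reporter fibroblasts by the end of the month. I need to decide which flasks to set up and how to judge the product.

The natural plan is to hold the protease off with drug during loading and wash it away afterward, but that would leave me with vesicles full of tethered Cre. Cleavage does not pick up after purification, even over several warm days. Trapped inhibitor might contribute, though vesicles that never saw drug also stall. Whatever free Cre I need must be there at isolation.

So my main flask gets no asunaprevir, from transfection onward. Will Cre fall off too soon? Some will, but cutting seems slow enough that a useful share gets sorted first. I'll add a small 3 µM flask for an uncleaved marker and a plain Cre flask to check that loading needs the anchor. Pulses and low doses are unexplored, and I'd switch only if they gave more free cargo.

I'll harvest at around 48 hours, purify, and use or freeze that day. If release disappoints, I'll alter production and start over.

For the blot, I need lysates plus the same number of particles in each vesicle lane. Free Cre should sit near 38 kDa and fusion near 100 kDa. I'll record free/(free + fusion), although free Cre per particle picks the winner. Protease treatment with and without detergent will tell me whether it is inside. The evidence behind all this is only representative blots of one anchor and cargo, so I'll also compare 0 and 24 hours at 37 °C myself.

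Meanwhile I should clone the Synechocystis DnaB mini-intein version, which ought to carry more free Cre. It needs C1A to stop N-terminal cleavage and S155D for better release. It is also the only one of the two designs known to deliver functional Cre.

The fibroblasts are a separate test, because endosomal escape can fail despite good loading. I'll titrate chloroquine around 50 µM, track viability, include fusogen-bearing Cre vesicles as a positive control, and count red cells at 48 hours.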